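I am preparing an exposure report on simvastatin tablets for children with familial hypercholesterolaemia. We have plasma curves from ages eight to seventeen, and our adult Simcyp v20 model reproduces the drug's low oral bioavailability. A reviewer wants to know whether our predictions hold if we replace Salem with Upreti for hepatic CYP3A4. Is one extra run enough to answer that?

Enter the same intestinal CYP3A4 curve under both liver profiles, and do so three times: maturing, flat and with Upreti's hepatic parameters copied into the gut. Your single rerun would also replace Salem's default maturing intestine with Upreti's default of no gut ontogeny. Simvastatin is heavily extracted in the gut wall, so you could not attribute any difference to the liver. Show the reviewer predicted/observed AUC against age for all six runs. Groups differ on which pairing works, so judge each against your measurements, and say if the liver ranking changes.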